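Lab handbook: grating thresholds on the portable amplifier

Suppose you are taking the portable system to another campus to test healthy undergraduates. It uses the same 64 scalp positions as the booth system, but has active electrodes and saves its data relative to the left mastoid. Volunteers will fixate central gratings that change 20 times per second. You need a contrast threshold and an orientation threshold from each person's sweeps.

1. Repair bad channels first, because a faulty electrode in a reference contaminates every channel.
2. Subtract the average of O1, O2, Oz, POz and Iz from all channels. This is the key step. The familiar whole-head average gives these sweeps smaller z-scores and thresholds that repeat less well within a sitting. The mastoid cancels in the subtraction, so this amplifier needs no special treatment.
3. Keep those five waveforms separate, because they now add up to zero.
4. Average each step's one-second epochs as waveforms, which suppresses activity not locked to the stimulus, and take the amplitude spectrum.
5. Calculate z = (20 Hz amplitude − noise mean)/noise standard deviation. Use 13–18 and 22–27 Hz as noise, to represent the nearby background.
6. For each person and sweep type, take the electrode with the best mean z over the more visible half, where the response is clearest.
7. Work from strong to weak stimuli and record the last nonsignificant step with at least three of its four predecessors above 2.33, so that an isolated blip cannot set the threshold.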